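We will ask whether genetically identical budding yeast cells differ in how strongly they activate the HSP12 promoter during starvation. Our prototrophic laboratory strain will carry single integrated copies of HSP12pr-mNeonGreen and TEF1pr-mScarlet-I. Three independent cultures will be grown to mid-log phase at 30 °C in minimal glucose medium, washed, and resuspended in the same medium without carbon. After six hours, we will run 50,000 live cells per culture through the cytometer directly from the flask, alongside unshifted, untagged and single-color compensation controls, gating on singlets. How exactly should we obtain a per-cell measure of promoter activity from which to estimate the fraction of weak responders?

My first thought is to divide green by red after background subtraction and compensation. Single copies, singlet gating and the listed controls deal with dosage, clumps and spillover. But the ratio also assumes that each fluorophore is equally bright in every cell.

Without glucose, yeast lose much of their proton pumping, and in acidic minimal medium the cytosol can fall to around pH 6 or below. Cells measured straight from the flask will carry that acidity into the laser, to differing degrees depending on their reserves. With a pKa near 5.7, mNeonGreen would be appreciably dimmed, and mScarlet-I has a different pH response, so division won't reliably cancel it. A strongly acidified cell could pass for a weak responder. I'm confident of the direction of this bias, though less sure of its size.

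Would red be a good denominator even then? Translation drops sharply on glucose withdrawal, so red mostly records earlier growth. It can help adjust for size, but not for current expression capacity. Six hours makes maturation a minor worry, although green will still reflect translation as well as promoter activity.

I would therefore equalize pH before reading. At six hours, I would move aliquots, including all controls, into pH 7.5 buffer with a protonophore and cycloheximide to prevent new synthesis, excluding dead cells with a far-red dye. I would confirm once that fluorescence reaches a stable plateau, and use that incubation time throughout.

For each singlet, I would subtract matched untagged background, compensate, and subtract the green expected in unshifted cells with the same red signal. That increment divided by red is my measure of accumulated promoter output. Weak responders are cells below a preset cutoff, such as the 99th percentile of identically scored unshifted cells, with the fraction calculated separately for each of the three cultures.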